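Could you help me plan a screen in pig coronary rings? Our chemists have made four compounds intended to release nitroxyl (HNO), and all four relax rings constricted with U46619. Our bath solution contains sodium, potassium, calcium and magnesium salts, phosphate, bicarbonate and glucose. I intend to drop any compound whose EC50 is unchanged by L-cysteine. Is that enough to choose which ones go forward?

That rule could discard a real HNO donor. Your solution lacks a metal chelator, and under those conditions healthy rat mesenteric arteries can relax almost normally to Angeli's salt, an established donor, minutes after receiving 3 mM cysteine. With EDTA, cysteine inhibits again. Whether pig coronaries behave alike is uncertain, so build in the check.

1. Make all bath solution with EDTA, starting at 26 µM.
2. Record complete curves for each candidate and Angeli's salt, alone and five minutes after 3 mM cysteine.
3. Confirm that Angeli's salt is inhibited before rejecting anything. Until then, matching curves tell you nothing about HNO. Do this separately for any disease model, as cysteine can work in diseased vessels while failing in healthy ones.
4. Look beyond EC50. A depressed maximum qualifies as inhibition just as a rightward shift does, so report both with confidence intervals.

With the control working, an unaffected candidate is unlikely to act through extracellular HNO. Advance the inhibited ones provisionally, since cysteine can also react directly with some other vasodilators.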